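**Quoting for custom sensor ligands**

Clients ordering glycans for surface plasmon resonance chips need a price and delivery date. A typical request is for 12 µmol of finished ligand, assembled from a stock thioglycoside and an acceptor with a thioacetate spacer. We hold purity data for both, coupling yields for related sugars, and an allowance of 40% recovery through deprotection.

1. Cost the job with the donor activated first. Adding NIS/TfOH or p-toluenesulfenyl chloride/AgOTf to both partners together can yield almost nothing, probably through attack on the thioester. Buying extra material leaves that problem unsolved.
2. Budget provisionally for 50% coupling, since experience across linkers is limited. This request needs 12/(0.40 × 0.50) = 60 µmol of acceptor.
3. Begin a pilot with donor alone in dry dichloromethane over sieves at −78 °C. Add 3 equivalents of AgOTf, then 1.0 of the sulfenyl chloride, because excess would threaten the spacer.
4. Withhold the acceptor until both the color and the donor's TLC spot disappear. This matters most, as it indicates that the promoter is spent. If either lingers, check the reagents.
5. Add 0.9 equivalent of acceptor slowly to keep the mixture cold. Bring it to −20 °C over an hour and quench with diisopropylethylamine on completion.
6. Verify the mass and the thioester carbon near 195 ppm, because acceptor can vanish without coupling.
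7. Issue the quote using the isolated pilot yield, since it determines material costs and the number of batches.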